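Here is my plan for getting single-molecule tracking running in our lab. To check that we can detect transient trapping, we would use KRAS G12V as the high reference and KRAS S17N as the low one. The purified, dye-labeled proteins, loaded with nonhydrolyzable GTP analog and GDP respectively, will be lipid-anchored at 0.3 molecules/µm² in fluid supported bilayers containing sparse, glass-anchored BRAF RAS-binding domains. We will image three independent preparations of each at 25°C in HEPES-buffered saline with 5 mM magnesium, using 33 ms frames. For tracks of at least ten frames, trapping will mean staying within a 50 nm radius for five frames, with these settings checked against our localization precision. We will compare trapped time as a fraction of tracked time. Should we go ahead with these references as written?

The references need to differ in trapping for a known reason under these particular conditions. KRAS loaded with a GTP analog binds the BRAF RAS-binding domain, whereas GDP-loaded S17N should bind negligibly. Because the domains are fixed to glass, binding should stop a diffusing molecule.

Although findings on this differ between laboratories, S17N can be a misleading low reference in cells because it sequesters exchange factors and might be immobilized in those complexes. This purified system contains none. Its weakened nucleotide and magnesium binding is also unlikely to reverse the comparison, since losing GDP would not create the effector-binding state. Loss of activity in G12V through hydrolysis is addressed by the nonhydrolyzable analog.

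Free diffusion could conceivably pass for trapping. However, assuming a typical coefficient of 1 µm²/s, the root-mean-square step is √(4 × 1 × 0.033) ≈ 0.36 µm per frame, so remaining within 50 nm for five frames would be very rare. The characteristic molecular spacing of 1/√0.3 ≈ 1.8 µm should keep linking errors modest, and localization precision is already being checked. Sticking at bilayer defects should affect both proteins similarly, and that background is what the low reference measures.

Binding might instead be too brief to register. Five frames last 5 × 33 = 165 ms, while RAS–RAF binding lifetimes at room temperature are of the order of tenths of a second to a second. Short events will be missed, but the longer ones should be counted. Sparse binding sites may likewise lower the trapped fraction without changing the order of the references, and dividing by tracked time allows for unequal amounts of observation.

The references should go ahead as written. G12V is very likely to show the greater trapped fraction across the three preparations, with S17N near background, although the size of the gap is less predictable.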